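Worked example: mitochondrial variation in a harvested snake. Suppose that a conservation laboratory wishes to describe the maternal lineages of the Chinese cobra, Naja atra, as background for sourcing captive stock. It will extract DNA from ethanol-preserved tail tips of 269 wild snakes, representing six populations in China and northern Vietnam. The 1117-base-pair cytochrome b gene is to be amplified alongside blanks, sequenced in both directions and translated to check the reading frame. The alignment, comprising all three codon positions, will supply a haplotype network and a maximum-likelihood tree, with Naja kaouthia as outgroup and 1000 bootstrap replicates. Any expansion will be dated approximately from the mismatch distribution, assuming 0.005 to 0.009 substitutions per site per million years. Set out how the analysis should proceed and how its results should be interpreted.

The first consideration is whether the sequences record substitutions faithfully. Third codon positions evolve quickly, and repeated changes could hide divergence. This becomes serious when distances approach roughly 10–15% or more, whereas haplotypes within one cobra species are likely to differ by a few percent at most. Even if 2% overall divergence fell entirely at third positions, only 6% of those sites would differ, and the correction would be roughly a twentieth to a tenth of the distance. The outgroup branch may be affected somewhat more, but the substitution model accommodates that. Removing third positions would discard most of the useful signal.

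Nuclear copies of the gene could also create false lineages. Tail tissue contains far more mitochondrial than nuclear templates, however, and clean bidirectional reads with an intact reading frame make widespread contamination unlikely. Only an unusually divergent haplotype or double peaks would warrant reamplification.

The analysis should therefore proceed as planned, retaining all three positions. Sequences are collapsed into haplotypes, haplotype and nucleotide diversity are calculated for each population, and differentiation is estimated by ΦST. The network will best display shallow relationships, while the rooted tree identifies major lineages, with bootstrap values above roughly 70% indicating reasonable support. Weak support among near-identical haplotypes simply reflects few mutations.

Mismatch distributions should be examined within lineages. A unimodal curve, supported by a star-like network and negative Fu's Fs, is consistent with expansion. Time follows from t = τ/2u, where u is 1117 times the per-site rate, or about 5.6 to 10.1 substitutions per million years. Each unit of τ thus represents roughly 50,000 to 90,000 years, with uncertainty in the rate and in τ far exceeding any saturation effect. Geographically restricted lineages would justify sourcing and maintaining captive stock by region, with the results understood as maternal history, which nuclear markers could later complement.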